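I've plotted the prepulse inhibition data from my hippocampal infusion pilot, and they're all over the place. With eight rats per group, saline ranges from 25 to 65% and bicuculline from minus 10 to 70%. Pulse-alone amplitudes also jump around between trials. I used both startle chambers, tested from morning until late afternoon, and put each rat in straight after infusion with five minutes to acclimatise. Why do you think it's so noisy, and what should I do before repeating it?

I suspect you're averaging too few trials from rats that haven't settled after infusion, with chamber differences adding to it. Some of this is normal, though. Startle varies considerably between trials, and 25 to 65% is a plausible saline range.

I'd work through these in order:

1. The session may be giving unstable estimates. Accustom rats to mock infusions for several days, and allow a fixed ten minutes or so from infusion to testing, including five with background noise. Start with five or six 120 dB pulses that you analyse separately. Then give 10 to 12 trials per type in pseudorandom order, 10 to 20 seconds apart, with prepulses 4 to 16 dB above background starting 100 ms before the pulse.
2. Bicuculline may be lowering startle, which makes percentage PPI erratic. Check whether the minus 10% rat barely responded above the no-stimulus level, and report raw amplitudes alongside percentages.
3. The drug effect may differ between rats. Check placements and delivery, and make the solution fresh, since bicuculline free base is unstable at physiological pH. Staring, wet dog shakes or twitching suggest seizures, in which case stop, consult your vet and lower the dose.
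4. The chambers may differ. Calibrate sound levels and platform sensitivity, check that the holders fit the rats, and balance groups across chambers.
5. Time of day may contribute. Interleave treatments within a three or four hour window.

The quickest way to separate these is to plot each rat's PPI against pulse-alone amplitude, chamber, time and placement. Also compare odd and even trials. Poor agreement suggests measurement noise, while good agreement points to differences between rats or chambers.

Before repeating, run two drug-free sessions to check stability. I'd then use a counterbalanced crossover, several days apart, keeping each rat in the same chamber. If you need separate groups, match them on baseline PPI and expect to need 12 to 16 each, depending on the effect you want to detect.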